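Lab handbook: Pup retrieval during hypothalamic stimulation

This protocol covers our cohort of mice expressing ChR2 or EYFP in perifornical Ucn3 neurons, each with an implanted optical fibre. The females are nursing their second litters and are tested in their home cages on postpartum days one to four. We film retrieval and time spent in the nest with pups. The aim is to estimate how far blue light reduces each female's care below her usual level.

Test order needs special handling in pup-naive virgins, because an unstimulated first encounter can teach parenting that stimulation then fails to override. Those animals are tested ON, OFF, ON with no baseline. The females here have already reared a litter and are nursing another. Their parenting is established, and a few extra minutes with pups adds little, so use ordinary baselines and a counterbalanced comparison.

1. Habituate each dam to the room and tether before she gives birth. This keeps handling stress from being mistaken for poor care.
2. Record tethered baselines without light on postpartum days one and two. These show her usual performance and how much it fluctuates.
3. Give one ON and one OFF session on days three and four, randomly assigning half of each group to each order. Counterbalancing separates the light effect from changes in pup age and postpartum day.
4. Give EYFP dams the same light delivery, so that heating or visible light cannot account for a group difference.
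5. For each test, move the litter to a warm holding box and place two pups opposite the nest. Film for five minutes from first snout contact, then return the litter. Stop at once if a pup is bitten. Fixed timing makes the sessions comparable.
6. Score pups retrieved, retrieval latency and nest time with pups, blind to group. Treat failures to retrieve as censored latencies, since dropping them would discard the strongest effects.
7. Calculate OFF minus ON for each dam's fraction retrieved and nest time, and compare these differences between groups. Include order in the analysis, and check OFF sessions that follow stimulation against baseline to detect carryover.
8. Verify locomotion, expression and fibre position before interpreting the result. If the effect is small, report it for mothers, without assuming that virgins would respond in the same way.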